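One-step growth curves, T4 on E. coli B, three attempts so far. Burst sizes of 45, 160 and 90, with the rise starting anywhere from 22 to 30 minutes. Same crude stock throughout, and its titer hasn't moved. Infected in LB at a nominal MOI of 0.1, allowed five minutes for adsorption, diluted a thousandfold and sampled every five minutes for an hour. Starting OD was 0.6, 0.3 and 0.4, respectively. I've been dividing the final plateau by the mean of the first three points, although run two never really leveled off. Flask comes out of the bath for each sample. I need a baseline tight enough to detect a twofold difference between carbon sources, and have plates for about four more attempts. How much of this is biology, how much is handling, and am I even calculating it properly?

Most of this is probably controllable variation in culture state and handling. Cells at OD 0.3 in LB are generally larger and growing faster than at 0.6, and your bursts fall in exactly that order: 160, 90 and 45. Three runs cannot prove it, but starting OD is my best bet. Cooling the flask and sampling only every five minutes could explain much of the timing spread.

Your calculation is right only if nearly all the phage adsorbed. Early counts include both infected cells and free phage, so poor adsorption makes the burst look small. Titer an early sample with and without chloroform, which kills infected cells before they contain progeny, provided you sample within about ten minutes of infection. Burst size is then (plateau minus free phage) divided by (early total minus free phage). Run two has no plateau, so treat 160 as unreliable: lysis may have been incomplete, or a second round may have begun.

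Next time, dilute the overnight culture at least 200-fold and infect at OD 0.3, setting the MOI from a measured cell count. After adsorption, dilute 10,000-fold into prewarmed medium, with a further hundredfold dilution flask for late samples to limit readsorption. Keep both shaking at 37 °C while sampling, and plate immediately. Take three baseline points before 18 minutes and three plateau points between 45 and 60, in duplicate. Sample every two or three minutes around the rise only if latent period matters.

I would spend one attempt on a full curve, then use the remaining plates for baseline and plateau measurements on at least three independent cultures per carbon source, paired by day. With variation near 20%, three or four pairs should reveal a twofold difference. Do that full curve in your slowest defined medium, sampling out to 90 minutes or more, because LB timings will not transfer. Include tryptophan during adsorption in every condition, since some T4 strains require it.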